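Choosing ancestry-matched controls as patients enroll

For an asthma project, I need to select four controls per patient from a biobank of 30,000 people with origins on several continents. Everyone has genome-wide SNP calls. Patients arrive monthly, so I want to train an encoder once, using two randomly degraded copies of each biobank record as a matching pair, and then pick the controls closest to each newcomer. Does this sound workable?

Yes, provided newcomers land among people of similar ancestry. Simply degrading records by dropping calls risks severalfold more misplacements, even at high dropout, perhaps because the retained calls still identify the person.

Introduce unflagged errors first. Per copy, choose r uniformly from 0 to 0.99, then shift each genotype by one allele with probability r, picking the direction at random for heterozygotes. Implausibly high rates are intended. Add dropout afterward.

This is untested for control matching, so check held-out ancestry assignments with and without the shifts. Run association tests on the original genotypes.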